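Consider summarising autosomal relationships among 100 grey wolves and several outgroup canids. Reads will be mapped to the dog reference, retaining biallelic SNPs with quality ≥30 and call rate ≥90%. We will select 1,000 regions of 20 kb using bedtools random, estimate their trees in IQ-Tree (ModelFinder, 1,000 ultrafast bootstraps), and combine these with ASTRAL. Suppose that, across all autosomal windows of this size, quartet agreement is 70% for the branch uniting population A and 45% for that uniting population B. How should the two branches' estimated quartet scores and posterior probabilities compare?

Let's follow the signal from reads to branch support. Mapping and filtering lose some divergent or repetitive sequence, but wolves are close to the dog reference, so most survives. We then keep 1,000 windows. Could these misrepresent high- or low-recombination regions? Random autosomal positions sample them in proportion to physical length, matching our stated target. Sampling error is roughly 1.5 percentage points per score, far below the 25-point gap.

Next, each window becomes one tree, losing any internal mixture of histories. That matters for coalescent branch lengths, but our 70% and 45% already describe windows of this size.

Finally, ASTRAL turns quartet frequencies into support for one of three resolutions. For B, an even split leaves 27.5% for each alternative. Gene flow could favour one rival, but it would need to come within a few points of 45% to erode support appreciably, and nothing given suggests that.

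We should therefore expect quartet scores near 0.70 for A and 0.45 for B, with both local posterior probabilities essentially 1. Even B lies more than seven standard errors above one third. We should report all three quartet frequencies, because the matching posteriors conceal B's much greater discordance.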